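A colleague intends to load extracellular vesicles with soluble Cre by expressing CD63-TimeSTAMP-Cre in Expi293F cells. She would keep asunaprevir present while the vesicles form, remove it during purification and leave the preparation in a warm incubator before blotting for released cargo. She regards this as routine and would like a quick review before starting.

This plan would cost her the batch. Vesicles produced with asunaprevir keep nearly all their Cre tethered, even after washing and several days of warming. Production without it yields free Cre alongside some intact fusion, and that balance stays fixed once the vesicles are isolated. If she can reclone, she should use the Synechocystis DnaB mini-intein with C1A and S155D, which loads more free Cre. With her present construct, she should omit the drug throughout, harvest at about 48 hours and skip the warm incubation.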